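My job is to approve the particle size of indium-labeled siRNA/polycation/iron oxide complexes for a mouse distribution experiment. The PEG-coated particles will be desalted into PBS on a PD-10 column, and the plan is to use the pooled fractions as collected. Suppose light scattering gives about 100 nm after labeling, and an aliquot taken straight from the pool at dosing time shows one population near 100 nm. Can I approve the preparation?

I first need to remember when this sort of preparation goes wrong. With one PEG-coated iron oxide platform labeled with nonradioactive indium, complexes that look fine after labeling come off a PD-10 column in PBS with an additional population in the micron range. Someone relying on the earlier size would miss it and risk lodging aggregates in lung capillaries. Such a pool needs to go through a 0.22 µm membrane, with the dose calculated from the filtrate.

My second reading changes the matter, though. It comes from the actual pool, after the column, unfiltered, at the time of use. It describes what the mice will receive, and it contains only the small population. Light scattering gives large particles disproportionate weight, so the absence of a large peak is meaningful. There is no large population for a membrane to remove, and filtering for size would just cost material.

That leaves the ordinary work.

1. I will save the full size distribution with the batch record, noting the fractions pooled and the sampling time. My approval applies to this pool.

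2. I will check radiochemical purity as usual, because size does not tell me whether the indium is bound.

3. I will measure the pool's concentration, since labeling and desalting dilute the stock. If the carrier has a dye, I can read its fluorescence against a curve made with the same particles.

4. I will multiply each mouse's mass by the prescribed dose per kilogram and divide by the pool concentration to get its injection volume.

5. I will make sure that volume fits our animal protocol and contains enough activity for counting.

6. I will handle sterility under our normal requirements for injections, as a separate question from size.

With these readings, desalting alone is adequate for size. I will sign off on the pool and proceed as planned.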